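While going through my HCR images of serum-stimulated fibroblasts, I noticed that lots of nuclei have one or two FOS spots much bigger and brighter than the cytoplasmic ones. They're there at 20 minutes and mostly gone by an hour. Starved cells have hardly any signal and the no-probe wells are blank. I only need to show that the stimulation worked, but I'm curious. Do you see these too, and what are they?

Those are almost certainly active transcription sites, where many nascent FOS RNAs cluster at the gene. I don't have images of my own, but this is a classic sight in RNA FISH.

- One or two spots reflect one or both alleles firing. Replicated or aneuploid cells can show more.
- The timing fits, since FOS transcription surges within minutes of serum addition and largely shuts off within an hour.

With your starved and no-probe controls, this is good evidence that the stimulation worked, and nothing needs fixing. For a figure, show the percentage of nuclei with a bright site at each time, scoring about 100 per condition from z-stacks. If you also count mRNAs, exclude these spots, since each holds multiple transcripts.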